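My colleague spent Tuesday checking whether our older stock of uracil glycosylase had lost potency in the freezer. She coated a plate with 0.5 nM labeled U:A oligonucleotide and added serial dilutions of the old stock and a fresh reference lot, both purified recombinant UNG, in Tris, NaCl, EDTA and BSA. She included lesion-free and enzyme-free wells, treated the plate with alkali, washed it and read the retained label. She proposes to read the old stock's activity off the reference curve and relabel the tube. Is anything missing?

Her procedure is sound, and she can analyze the plate as planned. Assays on so little immobilized DNA can understate activity when the sample is crude nuclear extract, especially above roughly 0.5 µg per well. Other DNA-binding proteins in the extract probably cover the substrate, and nonspecific competitor DNA is needed to draw them away. Both of her samples are purified UNG, so those proteins are absent. There is no reason to repeat the plate with competitor.

She should fit the fresh lot's retained signal to y = A·exp(−Bx) + C, with x as enzyme activity, and convert each reading from the old stock using x = −ln[(y − C)/A]/B. Readings close to the plateau should be left out, because small signal errors there become large activity errors. She can then correct the remaining values for dilution and volume and average them.

Provided the lesion-free wells stayed intact and the dilutions agree, a value below the original label can be read as lost potency, and she can relabel the tube.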